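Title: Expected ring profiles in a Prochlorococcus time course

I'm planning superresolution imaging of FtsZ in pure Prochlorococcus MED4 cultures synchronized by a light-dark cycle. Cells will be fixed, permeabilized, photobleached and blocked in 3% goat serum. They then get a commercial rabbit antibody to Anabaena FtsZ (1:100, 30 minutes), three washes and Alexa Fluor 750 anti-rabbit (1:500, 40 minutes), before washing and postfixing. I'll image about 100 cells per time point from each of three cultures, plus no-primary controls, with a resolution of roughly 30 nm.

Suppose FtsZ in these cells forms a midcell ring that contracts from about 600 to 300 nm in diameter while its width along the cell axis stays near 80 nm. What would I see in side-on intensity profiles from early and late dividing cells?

I first need to know that the signal would be FtsZ, given that the antibody was raised against the Anabaena protein. FtsZ is well conserved among cyanobacteria, so cross-reaction is likely, especially with a polyclonal serum. The no-primary control cannot establish specificity, though a blot showing one band of the expected size would support it. To mislead me, an unrelated target would have to form a midcell band that contracts with division, which is improbable. Weaker binding would mostly make the ring spottier.

Then I wonder what the handling does to such tiny, pigmented cells. Fixation and permeabilization could shrink them slightly, but hardly enough to hide a twofold change in diameter. Photobleaching may oxidize some epitopes, but the structure is already fixed, and any remaining chlorophyll is poorly excited near 750 nm. Goat serum should add little background with an anti-rabbit secondary, the washes remove unbound antibody, and postfixing holds the rest in place. None of these should shift the peaks appreciably.

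The antibodies themselves do add size, placing the dye roughly 10–20 nm from its target. Blurring an 80 nm band with 30 nm resolution gives about 85 nm, and the antibodies bring that to roughly 90–100 nm. This affects both stages about equally.

Side-on, then, I would see a narrow band across midcell. Along the cell's long axis, the profile should be a single peak, roughly 85–100 nm wide in both early and late cells. Across the cell, I expect two peaks with a lower, nonzero signal between them, because the line of sight passes through more ring at its edges. Those peaks should be slightly less than 600 nm apart early and slightly less than 300 nm apart late, still comfortably resolved. Individual profiles may be lumpy, but the band should shorten by about half while keeping its width.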